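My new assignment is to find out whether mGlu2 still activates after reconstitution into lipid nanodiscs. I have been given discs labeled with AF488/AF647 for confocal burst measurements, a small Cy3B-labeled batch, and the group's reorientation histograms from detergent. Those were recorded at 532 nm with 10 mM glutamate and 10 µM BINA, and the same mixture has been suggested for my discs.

The laser change is what I need to handle first. BINA raises background fluorescence at 488 nm, so 10 µM could drown bursts beyond the help of any correction. I'll start the AF488 discs at 1 µM, matching the solvent. In detergent with saturating glutamate, that dose gives discernible bursts and full reorientation, but lipids might change the requirement. I'll therefore compare reoriented fractions at both doses using the Cy3B discs. Since the background evidence is one qualitative observation, I'll also measure receptor-free blanks with and without BINA. If no dose is both dim and saturating, I'll use Cy3B.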